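**Handout: Interpreting a missing signal**

A pale leaf hair seems to have lost its pectin. Yet gently isolated hairs that barely colour after five minutes in Toluidine Blue O stain well after an hour. Their undamaged walls probably just slow the dye's entry.

When no lipid passes between cells separated by a fine membrane, transfer seems to require contact. Yet cell-free, unfiltered medium from the donors can deliver it, possibly in particles too large for the pores. In each case, an apparent biological finding may reflect obstructed passage.

**Exercise**

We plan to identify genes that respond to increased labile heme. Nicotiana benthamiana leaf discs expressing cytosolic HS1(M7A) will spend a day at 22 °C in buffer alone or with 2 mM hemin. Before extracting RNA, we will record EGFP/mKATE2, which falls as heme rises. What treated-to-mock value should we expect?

**Solution**

The stimulus starts outside the tissue, and can act within only if it gets through. Hemin corresponds to the dye or lipid, and the leaf's coverings to the wall or membrane. The value may therefore be near 1, and heme-responsive genes could be scored as indifferent.

Hemin without surfactant can indeed give no detectable cytosolic response, probably because uptake is poor. Findings vary between laboratories, so test your own discs. Waiting longer rescues the hair stain, but is not an established remedy here.

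Use the plant's pathway instead. Raise heme with 0.5–2 mM 5-aminolevulinic acid for 24 hours in darkness, and lower it with 125–500 µM gabaculine for 24 hours, each with a matched mock. Expect shifts in cytosol, plastids and mitochondria, but little in nuclei. Run hemin alongside, and confirm which treatments move the ratio before extracting RNA.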